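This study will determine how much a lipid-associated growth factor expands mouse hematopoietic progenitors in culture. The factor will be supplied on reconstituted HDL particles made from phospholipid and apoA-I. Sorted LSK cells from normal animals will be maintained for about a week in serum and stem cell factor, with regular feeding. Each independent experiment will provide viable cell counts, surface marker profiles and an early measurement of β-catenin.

Every experiment will include buffer, loaded particles and empty particles matched in composition, dose and schedule. A buffer comparison alone could overcredit the factor, because empty particles can increase total and LSK numbers, despite HDL's suppressive effects in vivo or with LDL. As this rests on limited evidence, we will measure it directly. For total cells and absolute LSK number (viable count × LSK fraction), we will report empty/buffer as the carrier effect and loaded/empty as the cargo effect, paired by experiment. Unchanged β-catenin will not establish inertness, since expansion can occur without detectable stabilization.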